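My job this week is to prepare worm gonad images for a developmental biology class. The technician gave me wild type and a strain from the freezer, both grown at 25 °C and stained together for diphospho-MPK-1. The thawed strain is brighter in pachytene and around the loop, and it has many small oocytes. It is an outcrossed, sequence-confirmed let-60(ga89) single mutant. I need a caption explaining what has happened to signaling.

A rushed caption could reverse the direction of signaling if it rested only on a bright loop in a mutant of unknown function. I remember that rskn-1 loss lights up the loop while leaving oocytes normal, yet it eases the activated Ras phenotype and worsens that of weak mpk-1. With such a strain I would want both crosses before committing myself. I would also measure the relevant region and output for lip-1, whose germline effect is disputed.

Here, though, the lesion is ga89, an established temperature-sensitive activating allele of Ras itself, and the worms were grown at the temperature that brings out its phenotype. No downstream substrate or feedback regulator has been removed. The direction is already known, and the staining and oocytes both agree with it, so I have no reason to build extra strains.

I will show the images at matching display settings and write: "Activated LET-60/Ras increases MPK-1 signaling. The resulting small oocytes are attributed to premature activation in early pachytene, which speeds meiotic progression."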